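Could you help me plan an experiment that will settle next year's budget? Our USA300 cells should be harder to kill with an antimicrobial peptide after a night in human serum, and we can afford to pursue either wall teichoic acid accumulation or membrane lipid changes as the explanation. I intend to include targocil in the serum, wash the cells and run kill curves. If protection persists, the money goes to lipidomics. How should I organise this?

The usual approach is to add a pathway inhibitor and drop the pathway if nothing changes, but your inhibitor may leave the suspected cause in place. Over 16 hours in serum, USA300 roughly doubles its wall teichoic acid (WTA), and D-alanylated WTA stays above the broth level even with 128 µg/ml targocil. You could abandon the right project.

Instead, keep tarocin A1 at 64 µg/ml in one serum culture and tunicamycin at 128 µg/ml in another throughout those 16 hours. Each completely prevents the rise.

Before reading the kill curves, extract WTA from equal cell numbers of the starting broth culture, untreated serum and both treatments. Run a 20% native polyacrylamide gel, stain with 1 mg/ml alcian blue, and assay D-alanine enzymatically in the same extracts. Confirm that serum caused a rise, then calculate (inhibitor − broth)/(serum − broth). You want a value near zero with no fall in viable counts.

The original WTA remains and could still matter, so this decides only the case for accumulation. Move the money to lipidomics if protection survives a verified block, and fund the WTA work if both drugs remove the protection.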